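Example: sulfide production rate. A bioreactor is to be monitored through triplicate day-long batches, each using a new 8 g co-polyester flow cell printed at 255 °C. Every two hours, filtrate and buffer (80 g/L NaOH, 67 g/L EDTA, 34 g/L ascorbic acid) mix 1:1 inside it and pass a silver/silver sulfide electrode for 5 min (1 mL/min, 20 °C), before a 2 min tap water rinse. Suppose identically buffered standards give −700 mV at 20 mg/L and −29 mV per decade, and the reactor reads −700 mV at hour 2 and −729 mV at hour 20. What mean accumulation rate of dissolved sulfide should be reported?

I start with what the electrode senses, which is free sulfide activity through the solubility of silver sulfide. The alkali fixes speciation, EDTA binds metals that could hide sulfide, and ascorbate limits oxidation. Could something else mimic the signal? Chloride binds silver far too weakly, and thiols would need to accumulate to implausible levels to rival this much sulfide. Without sulfide accumulation, I would expect readings to stay near −700 mV.

I do wonder about the co-polyester, since roughly molar hydroxide can hydrolyse it. But each new cell sees only about an hour of alkaline flow at 20 °C, with rinses between readings. Mimicking or masking a 29 mV change would take a gross leak or a drastic change in the solution. Slight surface etching will barely consume the continually renewed hydroxide, and its products do not bind silver appreciably. Residual tap water is likewise displaced by 5 mL of fresh mixture.

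So I take the −29 mV shift as one decade, from 20 to 200 mg/L, with no dilution correction because the standards were buffered identically. I would report 180 mg/L over 18 hours, or a mean net dissolved sulfide accumulation of 10 mg/L per hour.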